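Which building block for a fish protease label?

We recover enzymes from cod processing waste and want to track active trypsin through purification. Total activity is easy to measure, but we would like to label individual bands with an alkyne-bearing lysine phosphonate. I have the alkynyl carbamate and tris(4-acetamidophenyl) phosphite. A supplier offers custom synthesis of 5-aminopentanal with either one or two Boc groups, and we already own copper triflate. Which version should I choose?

Best answer: Skip both and prepare 5-azidopentanal. With one Boc the aldehyde closes into a ring, and with two you will lose about 95% or more at the condensation. The azide route can deliver 60–70%, although examples are scarce, so check a trial batch.

For your substituted phosphite, use boron trifluoride etherate in acetonitrile, stirring with the aldehyde and carbamate for 16 hours at room temperature. Afterwards, three days with triphenylphosphine resin in aqueous THF liberates the amine. Treat the azide intermediates as explosion hazards by keeping amounts small, shielding them and never distilling.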